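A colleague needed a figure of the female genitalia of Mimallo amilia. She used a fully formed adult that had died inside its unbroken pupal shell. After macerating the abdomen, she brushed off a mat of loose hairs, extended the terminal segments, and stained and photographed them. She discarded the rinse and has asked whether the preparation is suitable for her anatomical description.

Her procedure was appropriate. Brushing and extending first can destroy evidence when a female may have mated, because setae apparently left by the male can spill from pouches beside the papillae anales. A moth that never left her pupal shell cannot have received any, so the discarded hairs were her own. Photographs of the retracted tip and vials of rinse would have preserved no evidence of transfer. Provided the structures are fully hardened and undamaged, she should use the figure, note that the adult had not emerged, and store the preparation in glycerol.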